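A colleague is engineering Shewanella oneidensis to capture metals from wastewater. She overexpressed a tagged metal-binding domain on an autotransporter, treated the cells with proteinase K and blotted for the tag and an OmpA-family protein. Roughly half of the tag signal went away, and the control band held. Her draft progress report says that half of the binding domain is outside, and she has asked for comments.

Replace the claim with "exposure undetermined" until the same samples have been probed for a soluble periplasmic protein. An overexpressed fusion can disrupt the envelope enough for internal molecules to be digested, and an anchored control may conceal this. In E. coli, such background can approach half of the signal with OmpA scarcely affected, which would cover her whole effect. Its size in Shewanella needs measuring, since no general correction factor exists.

She should select a marker that proteinase K readily destroys in a lysate. From replicate induced cultures, she should then obtain digested-to-mock ratios for the fusion (F) and marker (S). Display is supported only if F is convincingly lower than S. In that event, she may quote 1 − F/S as a rough, unvalidated estimate that presumes equal internal losses. Heavy marker loss calls for a qualitative statement and a repeat with less inducer.

The report also needs immunofluorescence of unpermeabilized cells, with exposed and periplasmic versions of the tag as controls. Absent staining together with matching ratios would suggest a mainly internal domain.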